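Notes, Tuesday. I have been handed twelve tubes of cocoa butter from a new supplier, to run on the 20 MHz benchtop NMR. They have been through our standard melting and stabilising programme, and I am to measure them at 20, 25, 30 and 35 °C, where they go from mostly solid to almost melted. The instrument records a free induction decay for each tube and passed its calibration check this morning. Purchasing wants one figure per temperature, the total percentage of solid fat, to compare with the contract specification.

Does partly melted cocoa butter need anything special here? It would if I had to divide the solid signal among crystal forms. When a decay is fitted with one Gaussian for α and one damped sinc for β/β′, the sinc probably cannot describe all of the real β/β′ signal. The Gaussian takes up the remainder, and α appears where there is none. For that job I would add a CPMG echo train and fit distributions confined to set ranges.

But purchasing has asked for total solids. I will not be assigning any signal to a polymorph, so that error has no way into my result. The ordinary solid fat content measurement is the right one.

I will equilibrate each tube for the prescribed time and use the direct method. It reads solid plus liquid at about 11 µs and liquid alone at about 70 µs, and applies the calibrated dead-time factor. I will confirm that the contract specifies the same method and thermal programme, then report the mean and spread at each temperature.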